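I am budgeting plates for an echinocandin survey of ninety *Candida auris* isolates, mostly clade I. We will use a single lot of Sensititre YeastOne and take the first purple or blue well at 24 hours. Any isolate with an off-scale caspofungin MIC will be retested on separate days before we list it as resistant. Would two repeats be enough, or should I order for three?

Variation between lots won't trouble you, since you are using only one.

The difficulty is that every repeat relies on the same indirect signal. Repetition exposes random slips, but it cannot correct a signal that measures the wrong thing, and a metabolic indicator can respond to cells whose growth is already suppressed. With caspofungin, wild-type *C. auris* can turn the complete row pink, a behavior known in clade I. Mutants look the same, so three or four matching plates could just make you confident of a false resistance call.

Spend the extra plates on validating a different reading. For an all-pink caspofungin row, examine the well bottoms with a magnifying mirror and record the lowest concentration with roughly half the growth of the drug-free control, regardless of color. Call it off-scale only if no well qualifies. Because this is subjective and off-label, try it first with two blinded readers, sequenced mutants and wild types, and reference microdilution.

Keep color for micafungin and anidulafungin, which are already on each plate, and budget for *FKS1* sequencing whenever either exceeds the screening value of 0.25 mg/L.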